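Anyone who induces lineage labels in mouse embryos with doxycycline chow might expect it to keep working after birth. But nursing pups label poorly, probably because milk supplies too little, and need injecting directly. In general, cells that a delivery route misses go uncredited for their work.

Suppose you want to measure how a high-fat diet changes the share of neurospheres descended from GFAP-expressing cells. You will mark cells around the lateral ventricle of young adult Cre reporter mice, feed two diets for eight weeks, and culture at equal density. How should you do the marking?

A labelled share reflects ancestry only if the label reaches the ancestors. Compare one tempting method, ventricular electroporation of GFAP-Cre plasmid:

| Part | Pups | Adult brain |
|---|---|---|
| Route | Milk | Ventricle |
| Cells missed | Many target cells | Essentially all sphere founders |
| False reading | Small contribution | No contribution |

The pups need better dosing, whereas electroporation probably selects the wrong cell type. It mostly marks the ependymal layer, and even an eight-week chase yields essentially no labelled spheres, only temporary clusters of 5–10 cells.

Give tamoxifen to GFAP-CreERT2 reporter mice before starting the diets, bearing in mind that deeper astrocytes also recombine. Establish baseline labelling in about three animals, calculate shares only from spheres above a size chosen in advance, and passage positives to check that they self-renew.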